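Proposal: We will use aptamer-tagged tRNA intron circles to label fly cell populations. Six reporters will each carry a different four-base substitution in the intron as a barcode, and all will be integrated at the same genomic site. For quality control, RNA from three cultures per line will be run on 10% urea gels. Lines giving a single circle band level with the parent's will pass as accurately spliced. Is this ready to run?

Review: Position effects would be the usual objection, but the shared integration site answers it.

The acceptance rule, however, takes distance travelled as a stand-in for size among molecules of different sequence. That works only if the denaturant erases their other differences. A covalently closed strand may hold on to some folding, and chemical modifications survive denaturation altogether.

Each barcode is carried into the circle, where it could affect either property. The rule therefore risks failing good lines as mis-spliced. Three cultures offer no protection, since a shift intrinsic to the molecule will recur in all three. The demand for a single band could even fail the parent.

In at least one fly reporter of this type, a few substitutions can slow the circle without changing its junction, and circles with one junction sequence can run as two bands. Conformation and modification are the leading explanations, although neither has been demonstrated, and the evidence is too thin to say which barcodes will shift.

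Please replace the rule before starting. Write out each expected circle, reverse transcribe RNA from the parent and all six lines, and amplify with divergent primers that avoid the barcode. Sequence the junctions, using several clones wherever there is a doublet. Pass lines whose boundaries match the prediction, and record altered cleavage only where the sequence shows it.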